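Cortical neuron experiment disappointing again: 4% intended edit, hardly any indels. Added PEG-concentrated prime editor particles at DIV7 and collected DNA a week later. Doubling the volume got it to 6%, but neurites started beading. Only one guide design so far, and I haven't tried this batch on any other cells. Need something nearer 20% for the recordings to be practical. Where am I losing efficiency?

My best bet is an unoptimized guide, compounded by a prep that turns toxic before it delivers enough editor. More volume is unlikely to get you to 20%.

First, titrate this batch on a dividing line carrying the target, such as Neuro-2a for mouse, and sequence at 72 hours. Include particles with a validated guide, such as the Dnmt1 control for mouse, on both the line and your neurons. That separates the three main causes:

- If the control works and yours is weak in both, it's the guide. Screen 8 to 12 epegRNAs by plasmid at a low dose, varying the spacer, primer binding site (10 to 15 bases) and template length. Include silent changes that destroy the PAM or evade mismatch repair. Then add a nicking guide, ideally PE3b, since your low indels leave room for one. Check too for an extra 5′ G added to the spacer for U6, which can reduce particle editing at some targets, probably by weakening guide loading. If it's there, try the native 20-mer or G followed by positions 2 to 20. Compare with the original in particles, since plasmid expression can hide the difference.
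- If both are weak everywhere, it's the particles. Remake them in low-passage producers at 70 to 80% confluence, check that the guide aptamer matches the packaging system, and freeze single-use aliquots.
- If both work only in the line, the limit is neuronal delivery or repair. Check entry with Cre or base editor particles bearing the same envelope. If entry is good, low dNTP levels may be limiting reverse transcription, so favour short templates.

The beading could come from residual PEG, producer debris or VSV-G itself. Pellet the next batch through 20% sucrose at about 100,000 g for two hours and resuspend in PBS. Keep additions below about 5% of the well volume, and replace with saved conditioned medium after overnight exposure. Try two smaller doses, around DIV4 and DIV7, and sample at both one and two weeks.

Also check how much glia you have, because bulk DNA may misrepresent editing in neurons. Sequencing NeuN-sorted nuclei will settle that.

If you remain below 10%, switch to dual AAV or lentiviral delivery. Sustained expression suits slow editing in neurons, and a fluorescent marker lets you patch transduced cells.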